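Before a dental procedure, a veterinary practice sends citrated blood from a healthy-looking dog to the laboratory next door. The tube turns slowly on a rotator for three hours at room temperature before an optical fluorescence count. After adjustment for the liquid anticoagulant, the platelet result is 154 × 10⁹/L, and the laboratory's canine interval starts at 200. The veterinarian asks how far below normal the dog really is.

The usual approach allows 10–20% for citrate, giving about 170–190, but it overlooks the extra clumping caused by constant motion.

Let N be the fresh count and f the fraction lost from counting as platelets stick together. The instrument sees M = N(1 − f), so N = M / (1 − f).

The value of f depends on handling as well as additive. For human blood held three hours, it is around 0.15 in resting citrate and doubles to around 0.30 with gentle rotation. In magnesium sulfate it goes from almost zero at rest to a similar 0.30, while in rotated EDTA it stays near zero.

Borrowing the human value gives 154 / 0.70 = 220, so this dog may well be normal. That factor is not established for dogs, however. Report 154 with its history, then promptly count fresh EDTA blood and examine a smear.

To find a canine value, count paired rotated and resting tubes in duplicate at baseline, 15 minutes and hourly, calculating f = 1 − later / baseline across several animals.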